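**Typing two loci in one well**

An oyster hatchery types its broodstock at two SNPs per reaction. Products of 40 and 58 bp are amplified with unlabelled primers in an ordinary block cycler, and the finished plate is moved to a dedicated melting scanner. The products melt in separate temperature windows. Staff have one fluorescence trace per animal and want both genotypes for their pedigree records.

Such traces arise as dye is released from duplexes formed after PCR. In a heterozygote, some strands pair with the opposite allele and melt early. If one allele supplies a fraction p of a locus's product, these heteroduplexes ideally make up 2p(1-p): half at equal shares, but about a third at 80:20.

The scanner thus inherits any bias from the cycler. A variant under one primer, even at its 5' end, can hold back the chromosome carrying it, making the trace resemble the opposite homozygote. A clean result at the second locus offers no reassurance, because it uses different primers.

Examine each temperature window separately across about two dozen unrelated animals. Where more than one heterozygote shape survives repetition, amplify some 500 bp with outer primers and sequence an atypical heterozygote, a typical one and a homozygote. Replace any primer pair whose sites vary, then revalidate the combined reaction. How often 5' variants matter is poorly established, so also check accepted calls by sequencing, including apparent homozygotes, in which a wholly lost allele would be invisible.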